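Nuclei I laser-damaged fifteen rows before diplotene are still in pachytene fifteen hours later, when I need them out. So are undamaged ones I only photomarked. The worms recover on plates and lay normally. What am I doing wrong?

Probably nothing, except expecting one row per hour. Nuclei slow through pachytene, to roughly 0.6 rows per hour late in the stage in young adults at 20°C, so allow about 25 hours for those fifteen rows. Your undamaged controls argue against damage arrest, and normal laying against a stalled gonad.

Your rate may differ, so photomark the same position and check separate, age-matched worms at 4, 15, 20, 25 and 30 hours, timing the path in segments if the mark fades. Steady but slow movement means you just need a longer chase. An initial pause suggests mounting stress, so shorten the mount and reduce anesthetic and light.

If fifteen hours is fixed, try marking seven to eight rows before diplotene, provided damage at that later stage suits your question. Either way, mark extra nuclei and confirm the timing with damaged ones, since more of those may die.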